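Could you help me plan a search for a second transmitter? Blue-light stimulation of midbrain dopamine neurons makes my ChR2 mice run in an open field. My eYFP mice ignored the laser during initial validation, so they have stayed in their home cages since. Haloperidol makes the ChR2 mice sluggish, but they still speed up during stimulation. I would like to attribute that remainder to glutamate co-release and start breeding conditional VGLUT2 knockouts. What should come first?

First give your eYFP mice haloperidol and the same laser protocol, because the remainder you want to explain may not require ChR2. A drug that suppresses activity can make mice respond to light delivery they previously ignored. Neither your validation nor the laser-off periods could detect that.

1. Test both groups under vehicle and haloperidol, counterbalanced with a washout. Match light power, previous exposure and the off, on, off timing.
2. Subtract baseline from light-on distance per minute in every session.
3. Check whether haloperidol changes this rise in the eYFP mice.
4. For each treatment, calculate S, the mean ChR2 rise minus the mean eYFP rise, with a confidence interval. Test attenuation with S(haloperidol) − S(vehicle).

Pursue the remainder only if S(haloperidol) is reliably positive, and then treat glutamate as one candidate. If both groups accelerate and the interval is wide, resolve that before breeding, or you could spend months chasing a reaction to the flashes.

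Evidence for this artefact is limited to raclopride in one setup, so your own controls must establish whether haloperidol produces it.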